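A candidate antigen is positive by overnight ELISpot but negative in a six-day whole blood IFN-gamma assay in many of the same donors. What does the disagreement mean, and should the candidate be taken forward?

Most likely both results are real. Overnight ELISpot detects rare cells that secrete immediately, whereas the six-day assay depends on those cells surviving, expanding and producing enough cytokine to measure. Diluted blood also contains far fewer T cells per well. If you used peptides, they may degrade in blood too soon to sustain a six-day response, though this varies between labs and needs checking.

I'd keep the candidate, provided the spots are clearly above background and absent in unexposed donors. The disagreement alone says little about protection.

Before investing heavily, retest several discordant donors using a fresh antigen batch in both assays, with a dose titration, less diluted blood and a known recall antigen in the candidate's format. Compare any peptides with low-endotoxin recombinant protein at 5 µg/mL, including unexposed donors. Recovery of the response points to assay sensitivity or antigen format. Add CellTrace proliferation on PBMC, since poor expansion there would suggest mainly effector cells and lower its priority. Drop it if independently made antigen loses the ELISpot response.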